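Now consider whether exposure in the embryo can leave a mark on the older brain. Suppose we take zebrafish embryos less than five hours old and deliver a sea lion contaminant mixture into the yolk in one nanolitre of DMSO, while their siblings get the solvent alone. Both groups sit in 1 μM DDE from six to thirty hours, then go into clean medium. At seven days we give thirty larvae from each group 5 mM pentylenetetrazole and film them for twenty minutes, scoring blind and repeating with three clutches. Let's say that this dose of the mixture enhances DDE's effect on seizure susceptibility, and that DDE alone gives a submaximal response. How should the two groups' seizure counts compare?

Supposing this gave me the wrong answer, I would first suspect the injection, because no uninjected group shows what puncture and DMSO do by themselves. But both groups receive the same needle and solvent, so any shift in baseline is shared. To hide the effect, injection would have to saturate seizures or nearly abolish them. The DDE response is stated to be submaximal, and a nanolitre is roughly half a percent of the embryo's volume, with a week for recovery. Distortion on that scale seems unlikely.

Next I wonder whether the exposure is gone by day seven. These lipophilic compounds can persist in yolk and tissue despite clean medium, and the solvent control cannot separate lingering chemical action from a lasting developmental change. That is quite plausible, but it affects the explanation and leaves the direction of the difference intact.

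I expect larvae given the mixture plus DDE to have more seizures during the twenty minutes than siblings given DMSO plus DDE, probably with earlier onset and a consistent direction across clutches. That would show that embryonic exposure raises later susceptibility, although calling it a permanent mark would require evidence that it outlasts the residues.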